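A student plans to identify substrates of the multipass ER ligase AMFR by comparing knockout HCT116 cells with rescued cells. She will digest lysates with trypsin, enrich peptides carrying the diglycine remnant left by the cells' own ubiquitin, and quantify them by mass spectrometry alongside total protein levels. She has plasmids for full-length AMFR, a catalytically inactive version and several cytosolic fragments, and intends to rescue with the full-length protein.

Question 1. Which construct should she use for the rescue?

She should use full-length, membrane-anchored AMFR, as intended. Her experiment asks which ubiquitination events return when the normal enzyme is restored, so the enzyme needs its RING, its substrate contacts and its place in the ER. The inactive version is a suitable negative control.

Question 2. When do short AMFR fragments have an advantage, and does it apply here?

They have one when AMFR is fused to UBE2M to put tagged NEDD8 on bound proteins. In that setting, the long RING-deleted fusion labels poorly despite being expressed, while CUE and CUE+G2BR fusions label more and modify membrane-anchored FAF2. Her signal comes from AMFR's ordinary ubiquitin ligase activity. Nothing depends on engineered NEDD8 transfer, and a RING-free fragment would not restore that activity.

Question 3. How should she proceed?

She should confirm expression, compare replicate cultures, and interpret remnant changes alongside protein abundance. Sites that return with active AMFR, but not with the inactive version, are candidates for validation, since some may be indirect. She can start the full-length rescue without any fragment comparison.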